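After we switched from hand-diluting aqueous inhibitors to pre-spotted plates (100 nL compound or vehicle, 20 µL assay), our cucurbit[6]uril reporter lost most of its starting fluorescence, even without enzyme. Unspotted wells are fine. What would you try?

My best bet is DMSO, assuming that's your vehicle. Spotting 100 nL into 20 µL gives 0.5%, or about 70 mM, so even weak binding to cucurbit[6]uril can displace dye from a micromolar reporter. With DSMI as the dye, aim for roughly 0.005% or less, though the limit depends on your reporter and buffer.

To check, hand-add fresh DMSO (zero, then serial dilutions from 0.5% to about 0.002%) to the reporter in unspotted wells, without enzyme, and compare with vehicle and compound spots. Dye alone should be unaffected.

1. If fresh 0.5% DMSO reproduces the loss, spot aqueous stocks, since your inhibitors are water soluble. Smaller DMSO spots are unlikely to be enough, as even 10 nL gives 0.05%. You can also dry the spots under vacuum, provided the signal recovers and a known inhibitor retains its potency.
2. If vehicle spots are much worse than fresh DMSO, suspect contaminated solvent or something leached from the source plate or seal. Respot with a new bottle and source plate.
3. If compound spots are worse than vehicle, those compounds probably also bind the host or quench the dye. Amines are the usual culprits, so run enzyme-free controls at each concentration.

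If the DMSO has to stay, run the reaction without reporter and dilute timed aliquots about 100-fold into it, then check that a product standard curve in your diluted substrate mixture gives a usable window. Match DMSO in every well, including controls, but neither that nor raising the gain will restore lost binding.

For compounds you need results on now, go back to aqueous dilution.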